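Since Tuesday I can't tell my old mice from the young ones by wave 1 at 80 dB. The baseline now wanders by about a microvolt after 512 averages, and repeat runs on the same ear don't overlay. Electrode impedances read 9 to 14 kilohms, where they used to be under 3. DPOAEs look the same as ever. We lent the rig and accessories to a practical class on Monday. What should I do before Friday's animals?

Replace the needle electrodes. They most likely came back from the class blunted, corroded, dirty or swapped. High, uneven impedances let in enough noise to bury the age difference in wave 1, and your unchanged DPOAEs suggest sound delivery is fine.

To confirm it today, put the old needles in saline, read their impedance, and repeat with a new set. If only the new ones read low, you have your answer. If both read high, suspect a damaged lead or connector, and swap those in turn, starting with the ground. Wiggling each while watching the trace will expose an intermittent break. If new leads don't help, check the headstage with a resistor of about 1 kilohm, charge its battery, and borrow another if it still misreads.

Also reload your saved protocol and compare gain, filters and artifact rejection with last week's files, since the class may have changed those too.

By Thursday, run one young mouse you've recorded before, with the needles fully under the skin in your usual positions. Go ahead if impedances are under 3 kilohms and within about 1 kilohm of each other, and two 80 dB runs overlay near the old amplitude. Otherwise postpone, because extra averaging won't make up for bad contact.

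Repeat the ABRs collected since Tuesday, and keep a separate electrode set for loans.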